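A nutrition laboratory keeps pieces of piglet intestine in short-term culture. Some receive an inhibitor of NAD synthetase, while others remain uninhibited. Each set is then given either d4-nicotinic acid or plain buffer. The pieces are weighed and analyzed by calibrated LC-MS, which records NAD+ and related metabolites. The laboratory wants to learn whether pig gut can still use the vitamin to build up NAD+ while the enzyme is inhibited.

**1. Which calculation answers the laboratory's question?**

Subtract mean total NAD+ in inhibited, buffer-treated pieces from that in inhibited, vitamin-treated pieces, and attach a confidence interval. Use absolute amounts per gram, summing M+0 through M+4 after natural-abundance correction. Repeat for labeled and unlabeled NAD+ separately, then for uninhibited tissue.

**2. Why might deuterated NAD+ alone give the wrong answer?**

BST1 can remove the tagged base from nicotinic acid riboside and substitute the tissue's untagged nicotinamide. The nicotinamide riboside formed becomes NAD+ without the inhibited enzyme. The vitamin can thus enlarge the pool without marking it.

**3. What would suggest that this happened here?**

The unlabeled gain would approximately equal the total gain, while labeled nicotinic acid riboside and unlabeled nicotinamide riboside would both increase. Without the riboside changes, slower NAD+ use could be responsible. Uninhibited pieces should gain chiefly M+3. The route has only limited support, from mice given high doses, so it needs testing in pigs, including whether eliminating BST1 activity prevents the gain.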